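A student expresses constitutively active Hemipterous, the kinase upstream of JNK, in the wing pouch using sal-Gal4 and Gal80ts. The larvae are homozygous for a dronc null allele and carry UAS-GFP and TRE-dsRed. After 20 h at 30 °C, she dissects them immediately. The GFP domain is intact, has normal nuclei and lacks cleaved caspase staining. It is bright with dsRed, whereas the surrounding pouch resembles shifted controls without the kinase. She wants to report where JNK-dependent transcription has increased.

**Question 1. When can an induction this long give a misleading map of JNK activity?**

It can mislead when the induced cells die, as in hid ablation. Transcriptional reporters are depleted in advanced apoptosis, leaving survivors looking like the only responders. One would then start with roughly 6 h of induction and 6 h of recovery, allowing the reporter to appear before dying cells lose it.

**Question 2. Does she need that schedule here?**

She does not. Her larvae lack Dronc, the main initiator caspase for apoptosis, and the intact, caspase-negative domain confirms that there is no late apoptotic population to lose the signal. The bright dsRed also shows that the reporter has had enough time to form without recovery.

**Question 3. How should she analyze and report the discs?**

She should outline the GFP domain, measure dsRed inside and outside it, and compare both regions with the shifted controls at identical imaging settings. She can take the pattern at face value: at 20 h, the detectable increase in JNK reporter expression lies within the driver domain.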